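At a glance, I'd have taken high cell density in a mounted retina to mean that few cells had died. But dissection trims the thinly populated rim, so density rises even as the total falls. If diseased retinas lose more rim, real cell loss could be hidden. What I take from this reading is that an uneven discard changes both the amount and the proportions of what remains.

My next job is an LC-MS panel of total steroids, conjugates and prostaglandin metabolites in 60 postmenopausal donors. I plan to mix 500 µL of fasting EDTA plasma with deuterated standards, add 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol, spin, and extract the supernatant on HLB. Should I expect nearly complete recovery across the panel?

I have a rim of my own, the protein pellet. Analytes differ in how tightly they bind protein, so it probably takes more of some than of others. I should expect uneven losses, with faint compounds perhaps wrongly scored as absent. Internal standard ratios could look reassuring, because the standards can be lost too.

Retinas can be compared within a region that they all retain, but I need totals, so I must recover the missing part. Proteinase K before precipitation improves recovery, probably by dismantling the binding proteins. Phosphoric acid, my first instinct, can lower it. I'll add 10 µL of 20 mg/mL enzyme and 10 µL of 0.25 M CaCl2, and shake for 15 minutes at 37 °C. After precipitation, 750 µL of supernatant plus 450 µL of water gives 25% methanol for HLB. I'll judge the gain against undigested aliquots using raw areas.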